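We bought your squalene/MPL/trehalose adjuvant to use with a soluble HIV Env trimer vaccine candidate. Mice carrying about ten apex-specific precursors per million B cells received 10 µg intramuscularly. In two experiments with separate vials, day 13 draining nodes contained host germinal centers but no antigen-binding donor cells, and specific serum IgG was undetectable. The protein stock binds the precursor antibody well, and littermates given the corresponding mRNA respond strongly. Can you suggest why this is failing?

Most likely, it's the route. In mice, soluble trimer in this adjuvant can prime rare apex precursors intraperitoneally yet fail intramuscularly. The apex may fall apart after muscle injection, though that's unproven, and host GCs don't prove that intact trimer reached the node. mRNA supplies antigen for days and, if it encodes membrane-anchored Env, adds considerable avidity.

Gently mix 10 µg in 100 µl PBS with 100 µl of vortexed adjuvant for at least 25 minutes, then promptly inject it all intraperitoneally. Check spleens and epitope-specific serum IgG on day 13. Keep intramuscular protein and mRNA controls, and add an intraperitoneal positive control with about 100 precursors per million. A response only at that frequency points to a recruitment threshold.

If both intraperitoneal groups fail, check formulation by holding trimer with and without adjuvant at 37°C for one hour and overnight. Compare binding by capture ELISA using the precursor antibody, PGT145 if your trimer binds it, and a conformation-insensitive antibody as a loading control. Selective loss of apex binding calls for a more stable trimer or another adjuvant.

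If binding holds, or you need intramuscular delivery, compare your current regimen with 10 to 20 µg of trimer plus about 5 µg of a saponin adjuvant such as SMNP, given as a bolus or split into seven escalating doses over 12 days. Sample at two and three weeks. If soluble trimer still fails, use nanoparticle display, or prime with mRNA and boost with protein. Intramuscular failure in mice doesn't predict failure in primates.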